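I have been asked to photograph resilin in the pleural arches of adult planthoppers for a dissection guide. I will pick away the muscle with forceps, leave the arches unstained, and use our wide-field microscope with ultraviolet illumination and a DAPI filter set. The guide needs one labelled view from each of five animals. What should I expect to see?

Losing resilin to digestion is no concern, because I am using only forceps.

I am trusting light from mixed tissue, where bystanders can imitate the target. Blood does this in mouse brain imaging, altering brightness in ways that resemble neural activity. For trouble here, cuticle would have to be indistinguishable from resilin under my illumination. That happens in confocal stacks at 405 nm, where resilin needs Acridine Orange, excited at 488 nm, and blue fluorescence serves for cuticle.

But wide-field ultraviolet reveals this resilin even when confocal autofluorescence fails. I will photograph the arches as planned, exciting at 352–402 nm and collecting 414–477 nm, and I expect to label one blue resilin region in each.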